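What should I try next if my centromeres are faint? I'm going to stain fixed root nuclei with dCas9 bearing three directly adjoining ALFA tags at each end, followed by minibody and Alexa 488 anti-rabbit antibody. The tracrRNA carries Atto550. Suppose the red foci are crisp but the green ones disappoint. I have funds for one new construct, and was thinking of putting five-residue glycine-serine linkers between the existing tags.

Poor DNA binding is the obvious suspect, but crisp red foci would show that the complex had reached its target.

Your fallback changes the spacing of the binding sites while leaving their number alone. Where bulky detectors share a short array, they may crowd each other, so spacing is an appealing fix. But a small gap need not admit another large molecule, and even a correct guess about crowding wouldn't tell you which redesign works.

For your tags and antibodies, the answer is a matter of observation: short linkers add nothing measurable, and longer ones are untested. You would spend your only construct on much the same brightness, and might then give up on a method with signal to spare.

Spend it on copies. With minibody and secondary, the signal rises almost proportionally between three and twelve tags, so six at each terminus are about twice as bright as your three. Stop there, because twelve at each terminus give weaker labelling and more background, perhaps by impairing dCas9. Order six ALFA tags, dCas9, six more ALFA tags and a histidine tag. You can include the linkers to match the best tested design. Start with minibody at 1:500 and secondary at 1:100, each for an hour at 37°C, and titrate both against a no-guide control.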